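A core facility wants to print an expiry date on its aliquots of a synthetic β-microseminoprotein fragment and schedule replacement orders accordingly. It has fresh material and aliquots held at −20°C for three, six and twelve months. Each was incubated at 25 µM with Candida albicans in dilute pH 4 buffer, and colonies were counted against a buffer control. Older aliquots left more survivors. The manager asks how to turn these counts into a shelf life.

A decay curve fitted to these counts could give far too short a shelf life, because it treats reversible inhibition as permanent loss. Calcium binds this peptide and blocks killing, and leaving calcium out of the buffer does not remove what is already attached.

Let N be the colony count after incubation in buffer. Let a be the fraction killed by peptide as stored. The peptide tube then yields P = N(1 − a). Both degradation and calcium binding reduce a, so no number of time points can separate them using P and N alone.

Separating them takes a treatment that reverses only one. EDTA captures calcium but cannot repair a degraded chain. It may also harm yeast, leaving a surviving fraction s, so EDTA alone yields E = Ns. If peptide freed of calcium kills a fraction r, and the two effects are independent, the combination yields C = Ns(1 − r). Dividing cancels both N and s:

Recoverable killing (%) = 100 × (1 − C/E).

Killing as stored (%) = 100 × (1 − P/N).

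The procedure follows from those four counts.

1. For every age, including fresh material, prepare replicate tubes of buffer, 25 µM EDTA, 25 µM peptide, and peptide premixed with EDTA at 25 µM each.
2. Incubate about 10,000 cells per tube for four hours at 37°C, with equal volumes at pH 4, and plate them.
3. Confirm that fresh peptide with EDTA kills while EDTA alone does not, and set the pass mark from the fresh material.
4. Retest failing ages with 50 µM EDTA and its own control.
5. Base expiry on the age at which recoverable killing repeatedly fails. If none fails, report usability with EDTA through twelve months. Give chelator-free users a separate date based on killing as stored.

Recovery after storage has only been described qualitatively, and trace calcium is its inferred cause. Check any rescue by adding 0.5 mM calcium chloride, which should abolish it, and separately 0.5 mM magnesium chloride, which should not.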